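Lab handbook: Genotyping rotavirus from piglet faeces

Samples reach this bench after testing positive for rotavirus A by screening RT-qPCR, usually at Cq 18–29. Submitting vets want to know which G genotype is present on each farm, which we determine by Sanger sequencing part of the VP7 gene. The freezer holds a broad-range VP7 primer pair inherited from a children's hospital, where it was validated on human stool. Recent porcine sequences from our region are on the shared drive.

1. Align regional porcine sequences by genotype, because primers validated in another host can miss even strong positives.
2. Design one pair per genotype, spanning about 200 informative bases, with closely matched 3′ ends and few degenerate positions. Another heavily degenerate universal pair would dilute the primers that fit.
3. Pool the pairs at 0.2 µM per primer, since the genotype is unknown, then amplify and sequence.
4. Pilot every genotype alongside the hospital pair. This approach rests on limited swine influenza evidence, so measure the gain here.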